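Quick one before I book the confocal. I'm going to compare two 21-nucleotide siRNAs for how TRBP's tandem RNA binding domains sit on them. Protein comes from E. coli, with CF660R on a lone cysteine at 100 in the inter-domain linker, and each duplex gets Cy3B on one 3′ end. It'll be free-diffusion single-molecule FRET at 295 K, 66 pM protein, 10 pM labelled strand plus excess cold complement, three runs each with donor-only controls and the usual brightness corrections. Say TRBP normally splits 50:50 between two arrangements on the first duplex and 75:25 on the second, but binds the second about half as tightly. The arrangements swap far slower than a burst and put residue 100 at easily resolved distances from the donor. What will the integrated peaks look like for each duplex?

In free-diffusion FRET, each burst is a snapshot of one labelled duplex crossing the focus. Because your arrangements swap slowly and give distinct distances, each bound molecule falls into one of two peaks, and the corrected areas count the molecules in each. Free RNA and complexes without a working acceptor fall near zero efficiency, where your donor-only controls will locate them.

Could CF660R itself skew the count? It would have to touch a binding surface or stabilise one arrangement over the other. Residue 100 is in the flexible linker, outside the RNA-contacting folds, and the same labelled protein goes on both duplexes, so I wouldn't expect it to change this comparison.

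You should therefore see a near-zero peak and two FRET peaks for each siRNA. On the first duplex, the two FRET peaks will have about equal areas. On the second, they will be about 3:1, with the larger belonging to the favoured arrangement.

Weaker binding changes how many duplexes carry protein, while leaving the split among bound ones alone. As a share of all bursts, the second duplex's two FRET peaks will together be smaller, approaching half the first duplex's total if 66 pM is well below the dissociation constants, and its near-zero peak will be correspondingly larger. Normalise to the sum of the two bound peaks and you should recover 50:50 and 75:25, within counting error. Go ahead and book it.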